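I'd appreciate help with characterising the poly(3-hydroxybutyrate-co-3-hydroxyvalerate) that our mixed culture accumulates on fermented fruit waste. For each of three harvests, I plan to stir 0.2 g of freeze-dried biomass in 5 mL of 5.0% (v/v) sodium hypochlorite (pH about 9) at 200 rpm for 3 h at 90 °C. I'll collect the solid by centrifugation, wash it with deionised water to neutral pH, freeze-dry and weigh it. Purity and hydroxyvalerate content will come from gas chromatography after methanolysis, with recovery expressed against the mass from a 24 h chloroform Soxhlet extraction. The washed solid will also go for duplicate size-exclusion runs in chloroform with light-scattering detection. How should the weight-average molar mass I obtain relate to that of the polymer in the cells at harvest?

I picture a chain at harvest, long and mobile inside an amorphous, protein-coated granule. If the biomass waits warm without substrate, depolymerases begin consuming it, but prompt freezing should keep that loss small. Freeze-drying may encourage crystallisation while leaving the chain essentially intact.

Then it enters hypochlorite at 90 °C. The cell envelope and granule coat are attacked early, exposing polyester to a hot, mildly alkaline oxidant. Crystalline stretches and the granule interior have some shelter, but the amorphous stretches are far above their glass transition and vulnerable to oxidation and ester hydrolysis. The pH of about 9 is fairly gentle, and biomass will consume some oxidant, especially if 5% means diluted commercial bleach. Still, I doubt that this protects the chain for three hours at that temperature.

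How much damage would matter? A 500 kDa chain contains roughly 5,500 ester bonds, and an average of one cut per chain halves the number-average mass. The longest chains, which dominate the weight average, present the most targets. Cleaving just a few bonds in ten thousand is therefore enough, and that seems likely here.

The shortened chain remains insoluble, so it pellets, survives washing and gives the same methyl esters on methanolysis. Purity, recovery and hydroxyvalerate content could all look excellent. Washing removes only the smallest fragments, and light scattering then faithfully measures the damaged polymer.

I expect the measured weight-average molar mass to be substantially below that in the cells, as a rough estimate by tens of percent and possibly by more than half, probably with a broader distribution if attack is uneven. I would report it as the value for hypochlorite-recovered polymer. To estimate the harvest value, I would extract promptly freeze-dried biomass with chloroform under mild conditions and run that alongside. The Soxhlet extract is also a useful comparison, although 24 hours of heating may shorten its chains somewhat.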